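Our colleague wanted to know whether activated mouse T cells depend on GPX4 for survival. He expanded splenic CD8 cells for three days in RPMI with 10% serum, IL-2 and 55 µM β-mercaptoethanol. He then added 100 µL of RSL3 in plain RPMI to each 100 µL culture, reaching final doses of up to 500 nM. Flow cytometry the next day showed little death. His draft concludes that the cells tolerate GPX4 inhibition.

The conclusion is premature. Each well still held about 27 µM β-mercaptoethanol (BME), since adding an equal volume only halves it. This thiol can blunt RSL3 killing even though the drug acts below the cysteine supply step. The evidence comes from limited work in neurons, and other laboratories' results are inconsistent, so he needs to test it in T cells.

He should wash one batch and resuspend it at equal density with or without BME, holding serum and IL-2 constant. Each arm should receive twofold RSL3 dilutions, made in its own medium, from 2 µM to below 1 nM for 24 hours. Mouse T cells often need BME, so each arm requires its own vehicle control, and the withdrawn cells must remain healthy.

Protection is the EC50 with BME divided by the EC50 without it. Rescue by 1 µM liproxstatin-1 and oxidation of BODIPY-C11 would identify the death as ferroptosis.

If withdrawal is not tolerated, survival in BME still cannot establish resistance. He could instead knock out GPX4, maintain the cells in ferrostatin-1, and withdraw that to test dependence.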